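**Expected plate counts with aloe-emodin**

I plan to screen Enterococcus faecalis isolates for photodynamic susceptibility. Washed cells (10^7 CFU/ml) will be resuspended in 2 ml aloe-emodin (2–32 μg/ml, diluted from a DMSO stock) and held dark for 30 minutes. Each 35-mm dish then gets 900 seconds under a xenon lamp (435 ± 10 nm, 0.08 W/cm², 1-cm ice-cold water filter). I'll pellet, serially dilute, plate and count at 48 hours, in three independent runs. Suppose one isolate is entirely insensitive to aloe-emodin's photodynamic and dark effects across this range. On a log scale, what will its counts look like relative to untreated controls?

Let's start with what the cells still experience once we remove any response to aloe-emodin. They get 0.08 W/cm² for 900 seconds, or 72 J/cm² of blue light. The method assumes that light alone is harmless, which can fail in bacteria rich in endogenous porphyrins. But E. faecalis does not synthesise haem, and we are irradiating washed cells at 435 nm, off the main porphyrin peak near 405 nm. Its flavins absorb here, yet enterococci are comparatively tolerant of blue light. We would need 90% killing to lose one log, and this dose is unlikely to approach that.

Next we can ask whether the handling hurts them. The water filter removes infrared, and absorption by the dye should warm the dish by several degrees, as a rough estimate, which is little to an organism that grows at 45 °C. DMSO at around one percent or less should also be tolerated over this period. We should match it across dishes and confirm both points with vehicle and light-only controls.

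Finally, plate counting works best for cells that pellet well and disperse singly, whereas enterococci form pairs and short chains. That makes a colony-forming unit slightly more than one cell, but the same is true in the controls. Treatment would have to cause substantial extra clumping to mimic a log of killing, and we have no particular reason to expect that with thorough resuspension.

So we expect a flat line from 2 to 32 μg/ml, with illuminated and dark counts both overlapping the untreated controls at about 7 log10 CFU/ml, assuming we resuspend to the original volume. The log reduction will be about zero, with ordinary scatter of roughly 0.1–0.3 log and no trend with concentration.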